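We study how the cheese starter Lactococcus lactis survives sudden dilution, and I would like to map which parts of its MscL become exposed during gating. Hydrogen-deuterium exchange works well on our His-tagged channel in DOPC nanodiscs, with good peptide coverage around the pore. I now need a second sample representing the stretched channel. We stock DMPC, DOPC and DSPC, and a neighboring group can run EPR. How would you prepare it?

Take the DSPC. DMPC looks like the natural partner for a channel that flattens, but that intuition comes from liposomes. In nanodiscs, the E. coli homolog stays shut in DMPC, even after chilling, and mostly expands in DSPC. Sparse lipid spreading inside a fixed belt is one unproven explanation.

Mix protein, untagged MSP1D1 and DSPC at about 1:1:80 molar proportions, using lipid dissolved in buffered 20 mM cholate with 0.05% DDM. Leave it at room temperature for 40 minutes, without heating toward the 55 °C melting point. Strip detergent on adsorbent beads overnight at 4 °C and isolate loaded discs by nickel affinity.

Because other homologs are untested, ask your neighbors for DEER on a functional variant labeled on a moving helix. Expect two distances per state from a pentamer, and use power scaling against multispin artifacts. DSPC should consistently move the distribution further from a simulated closed one than DOPC does.

Then run your exchange comparison, looking for greater uptake at the pore entrance. Attribute it to an expanded ensemble, which may fall well short of fully open.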